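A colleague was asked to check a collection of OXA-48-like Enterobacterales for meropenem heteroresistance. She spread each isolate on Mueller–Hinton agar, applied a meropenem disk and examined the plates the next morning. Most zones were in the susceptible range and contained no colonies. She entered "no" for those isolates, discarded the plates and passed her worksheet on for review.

The diameters are usable, but each "no" should read "undetermined". Survivors in these organisms can grow slowly enough that a zone is spotless at 20 hours and contains colonies at 40. A wide zone does not rule this out. Since the plates are gone, she should repeat the work as follows.

1. Prepare Mueller–Hinton lawns of the isolates and a susceptible control. Apply a 10 µg meropenem disk and, if available, one containing 10 µg meropenem plus 5 µg avibactam.
2. After 18–20 hours at 37 °C, measure the zones, count inner colonies and photograph the plates. Assign susceptibility categories from these diameters only. An isolate without a zone is resistant.
3. Reincubate the same plates, control included, to 40 hours in total. This is the essential change. Use the photographs when rereading, since new colonies may be sparse.
4. Examine the control. A zone that remains clear argues against the objection that the meropenem merely wore out. Growth inside it means repeating the run.
5. Examine the combination zone. If it is empty while the meropenem zone contains colonies, an avibactam-sensitive enzyme is probably involved. Go by colonies, as the diameter may barely change. This check does not apply to metallo-beta-lactamases.
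6. Enter "positive", with the time of appearance, for discrete colonies of the same species at either reading. Reserve "screen-negative" for zones still empty at 40 hours.

Her report should give the incubation time and list carbapenemase status separately. Cells rarer than about one in 100,000 may be missed, so a negative screen neither excludes heteroresistance nor shows that treatment will work.

Support for the 40-hour endpoint is thin, and local enzymatic destruction of meropenem may contribute to late growth. She can check positives by population analysis profiling and by comparing the colonies' minimum inhibitory concentrations with the parent's, working promptly because resistance can fade on drug-free medium.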